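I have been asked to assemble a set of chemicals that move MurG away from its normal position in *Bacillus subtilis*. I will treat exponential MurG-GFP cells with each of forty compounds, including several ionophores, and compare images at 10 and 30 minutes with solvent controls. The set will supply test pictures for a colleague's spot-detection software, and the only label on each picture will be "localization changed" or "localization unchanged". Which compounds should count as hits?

I would have to be careful if I were taking large MurG foci as evidence of blocked wall synthesis. Valinomycin produces them while synthesis carries on, so that claim would require watching MreB move.

But these labels say only whether the enzyme has relocated, and MurG imaging shows that directly. An ionophore that gathers it into foci is as valid a hit as vancomycin. I need no extra reporters. I will compare each treatment with its solvent control and include every compound that reproducibly changes the pattern.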